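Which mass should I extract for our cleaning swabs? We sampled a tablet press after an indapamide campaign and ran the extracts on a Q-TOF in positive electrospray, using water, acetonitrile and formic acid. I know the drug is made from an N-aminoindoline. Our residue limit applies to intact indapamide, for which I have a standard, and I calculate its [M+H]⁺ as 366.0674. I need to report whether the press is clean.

**Best answer:** A result rushed out on the strength of the word "aminoindoline" could use a mass two hydrogens too low and miss real residue. Your 366.0674 is the right choice.

Looking lower makes sense for free, easily oxidised amines. Indapamide impurity C, for instance, can show up mainly as [M+H−2H]⁺ at 147.0917, leaving little at 149.1073. Your limit, however, concerns the intact drug. Its amino group is acylated, and it is measured normally as the protonated molecule.

Extract 366.0674 with a window of about ±0.003 Da, adjusted to your instrument's mass accuracy, and match the retention time to your standard. Calibrate over a range that brackets the residue limit. Include a blank swab to reveal interferences, and swab a surface spiked with a known amount to establish recovery. Then convert each extract's concentration into an amount per swabbed area, allow for recovery as your procedure requires, and compare that figure with the limit.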